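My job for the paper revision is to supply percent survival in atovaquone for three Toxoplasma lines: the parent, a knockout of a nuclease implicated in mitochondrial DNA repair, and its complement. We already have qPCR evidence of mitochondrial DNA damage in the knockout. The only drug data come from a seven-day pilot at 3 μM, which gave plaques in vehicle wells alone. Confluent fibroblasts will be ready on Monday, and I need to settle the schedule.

A plaque requires both survival and enough growth to clear host cells. With damaged mitochondria, this knockout might manage only the first within a week. I therefore need to keep the drug on and wait until about day 12. Shortening exposure would tell me about recovery after washout, which is a separate property.

My schedule will be as follows.

1. On Monday, I will add about 500 tachyzoites per well and allow 4–5 hours of drug-free invasion. Each line needs main, early and spare treated plates, plus separate vehicle plates.
2. I will aspirate uninvaded parasites and add 1.5, 2 or 3 μM atovaquone, or matched solvent. Scoring plates then stay undisturbed.
3. On day 5, I will fix the early set. Many plaques here would suggest resistance.
4. On days 5 and 7, I will inspect the spares at high magnification. Healthy vacuoles clustered in an uncleared monolayer mean that survivors need longer.
5. Between days 5 and 7, I will fix the vehicle plates before their plaques run together.
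6. Around day 12, I will fix the main plates for all lines at once. That date comes from just one mutant lineage, so I will first check that clusters in the spares have become countable.
7. After methanol and crystal violet, I will count plaques of every size under the stereomicroscope. Percent survival is 100 × treated plaques / that line's vehicle plaques. Both fixation times go in the legend.

If plaques come only late, I will retest parasites from an unfixed well. High survival with the same delay would favor population-wide tolerance over rare mutants. I will also run pyrimethamine and clindamycin for the same extended period to check specificity. The complement may rescue only partly, since old mitochondrial DNA damage can persist.

I cannot claim from these plates whether survivors divided slowly throughout or paused and regrew as the drug decayed.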